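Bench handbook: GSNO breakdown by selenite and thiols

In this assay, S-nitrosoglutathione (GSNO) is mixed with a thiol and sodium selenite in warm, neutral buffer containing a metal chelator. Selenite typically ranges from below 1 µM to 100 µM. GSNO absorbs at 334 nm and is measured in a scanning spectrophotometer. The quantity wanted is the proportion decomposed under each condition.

1. Measure GSNO by itself, then introduce selenite and finally thiol. The first spectrum defines the starting signal.
2. Acquire full spectra at 30-second intervals for about 30 minutes. This matters most because, at roughly 10 µM selenite or above, absorbance can bottom out and then increase as secondary products form. With cysteine, GSNO may be gone near five minutes, yet the later plateau can mimic a reaction stalled halfway.
3. Chart A = A334 − A500 and select the lowest point. The subtraction leaves product absorbance behind, so even a steady final value can mislead.
4. State the extent as 1 − A_min/A_start, together with its time. After a rebound, the true extent may be greater, because the two phases can overlap.
5. Look for the 334 nm band in the spectra, since slow or thiol-poor mixtures can really retain GSNO. Rising unsubtracted A480 indicates secondary products.
6. Restrict exponential fits to the initial decline, because later points describe different chemistry.
7. Adopt a single endpoint only where a time course has excluded product interference.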